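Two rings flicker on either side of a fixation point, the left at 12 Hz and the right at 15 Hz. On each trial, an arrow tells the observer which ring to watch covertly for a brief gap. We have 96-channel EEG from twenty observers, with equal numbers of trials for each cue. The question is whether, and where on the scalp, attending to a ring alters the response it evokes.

At electrode e, a trial's Fourier coefficient is F(e) = S(e) + noise, where S is locked to the flicker. Use detrended whole-cycle segments, omitting the first 0.5 seconds. Averaging suppresses randomly phased noise, so P(e) = |mean(F)|² estimates evoked power.

Write unattended power as U(e) and attended power as g(e)U(e). Their difference is D(e) = [g(e) − 1]U(e).

If g is constant, D peaks with U, usually contralaterally. But if g is near one there and larger ipsilaterally, D can peak in the other hemisphere. Pooled power, U + D/2, can still peak contralaterally, so pooled selection can miss the effect. A broadening response could do this, although that explanation is untested.

We must therefore test D everywhere. Threshold paired t-values at p < .05 and sum adjacent same-sign values, connecting across the midline. Under the null hypothesis, condition labels are exchangeable, so randomly negate observers' entire D maps at least 1,000 times, retaining each largest absolute cluster sum. Observed absolute sums beyond the 95th percentile are significant, before correction for two tags. Plotting D beside both conditions checks whether constant gain is plausible.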